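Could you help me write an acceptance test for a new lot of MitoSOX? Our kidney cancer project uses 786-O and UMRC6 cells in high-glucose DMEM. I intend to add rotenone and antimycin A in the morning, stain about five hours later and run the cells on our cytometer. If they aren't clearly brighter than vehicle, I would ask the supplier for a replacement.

Build the test around glucose-free DMEM, or you could return a perfectly good lot. In some renal carcinoma lines, 4–6 hours of these inhibitors scarcely changes MitoSOX while glucose is available. Without glucose they produce a large rise, although the medium change alone contributes little. Other groups' results are mixed, so confirm this in both lines on the first run.

1. Prepare two media that differ only in glucose. If you include serum, use dialyzed serum in both, since ordinary serum contains glucose.
2. For each line, set up vehicle with glucose, inhibitors with glucose, vehicle without glucose and inhibitors without glucose. Rinse off the growth medium before switching.
3. Treat for four hours with 0.5 µM rotenone plus 100 µM antimycin A, or matched solvent. That is far more antimycin than usual, but the pattern hasn't been established at other doses.
4. Stain afterward with 5 µM MitoSOX for 30 minutes and wash with PBS.
5. Include a viability dye that doesn't overlap with MitoSOX, which means no propidium iodide. Cells rich in the cystine transporter SLC7A11 die from glucose withdrawal within this window, and dead cells must stay out of your measurement.
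6. Record median MitoSOX fluorescence in live cells on the cytometer. Compare each inhibitor sample with vehicle in the same medium.

A flat result in glucose alone is no reason to reject the dye, and it doesn't show that superoxide is absent. If you see a clear shift with glucose, accept the lot and keep your normal DMEM for that line. If the shift appears only without glucose, accept the lot and write glucose-free treatment into the acceptance test.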